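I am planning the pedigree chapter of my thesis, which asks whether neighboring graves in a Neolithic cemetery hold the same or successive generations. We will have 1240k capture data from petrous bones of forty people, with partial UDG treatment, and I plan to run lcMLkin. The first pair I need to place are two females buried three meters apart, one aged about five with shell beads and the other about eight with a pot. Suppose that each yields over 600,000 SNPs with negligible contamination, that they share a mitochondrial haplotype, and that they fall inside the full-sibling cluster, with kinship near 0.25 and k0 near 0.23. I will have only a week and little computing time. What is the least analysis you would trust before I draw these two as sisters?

A kinship near 0.25 fits both full siblings and parent and child, and confusing them would turn one generation into two. Here, though, children who died at about five and eight cannot have been mothers. A k0 near 0.23 agrees, being close to the sibling expectation of 0.25 and far from the zero expected for parent and child.

An aunt and niece could both die young, so age does not exclude that relationship. However, they would be expected to show kinship near 0.125 and k0 near 0.5, as would half sisters. Double first cousins would have similarly low kinship and still higher k0. Over 600,000 SNPs each leaves little room for sampling noise on that scale.

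The nearest alternative is three-quarter siblings, such as girls with one father whose mothers were sisters. Their expected kinship is 0.1875 and k0 is 0.375. Chance in inheritance lets their range touch that of full siblings, but both observed values sit near the center of the full-sibling expectation.

Technical inflation is also unlikely. Contamination is negligible, partial UDG treatment confines most damage to read ends, and sampling one child twice would give kinship near 0.5. Unsuitable allele frequencies or background relatedness can shift estimates, but would have to move both statistics a long way to put a second-degree pair inside the sibling cluster. The shared mitochondrial haplotype is consistent with one mother, though it proves little alone.

The planned lcMLkin run, read alongside the ages and mitochondrial result, is enough. The two can be drawn as full sisters in one generation, with high confidence and no additional analysis.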